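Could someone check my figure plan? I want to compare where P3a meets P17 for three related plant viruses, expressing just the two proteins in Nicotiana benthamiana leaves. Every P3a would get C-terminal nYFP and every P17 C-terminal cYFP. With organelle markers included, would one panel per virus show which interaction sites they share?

Standardising on one fluorescent pairing is the usual approach, but it could hide the same organelle in every panel. Your arrangement is one in which P3a–P17 can label only plastids, although swapping the fragments reveals mitochondria too. Expect that risk in the relatives and check each one. Run both pairings side by side, and tag each P3a at its N terminus as well, since changing ends can also shift the location. Report each configuration, treating sites confined to one as tentative. Plan on four panels per virus before calling any organelle unshared.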